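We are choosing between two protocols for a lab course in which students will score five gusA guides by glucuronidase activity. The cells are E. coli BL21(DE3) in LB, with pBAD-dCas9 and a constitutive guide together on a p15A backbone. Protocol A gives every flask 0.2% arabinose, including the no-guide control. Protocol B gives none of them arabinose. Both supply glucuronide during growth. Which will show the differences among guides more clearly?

Omit the arabinose, as in Protocol B. Protocol A looks well controlled, but that much arabinose pushes GusA activity down in every flask, including the one without a guide. Your students would be comparing small numbers with other small numbers, and matching the treatment cannot bring back the missing signal. Under B, the control stays high and the strongest guides reduce activity roughly a hundredfold. Background expression from pBAD probably supplies the dCas9.

Rehearse it once before class:

1. Inoculate selective LB at 1:50 from overnight cultures of the guide and no-guide strains. Include 1 mM p-nitrophenyl glucuronide (pNPG) and no added sugar.
2. Duplicate the flasks with 0.2% arabinose so that you can see its effect.
3. Grow an extra no-guide flask with neither additive to define background activity.
4. Incubate for 3 hours at 37°C, then measure activity in washed, permeabilized cells, correcting for density.

Without arabinose, look for a pNPG-grown control about 100 times background and your best guides close to background. With that confirmed, put Protocol B in the handout.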